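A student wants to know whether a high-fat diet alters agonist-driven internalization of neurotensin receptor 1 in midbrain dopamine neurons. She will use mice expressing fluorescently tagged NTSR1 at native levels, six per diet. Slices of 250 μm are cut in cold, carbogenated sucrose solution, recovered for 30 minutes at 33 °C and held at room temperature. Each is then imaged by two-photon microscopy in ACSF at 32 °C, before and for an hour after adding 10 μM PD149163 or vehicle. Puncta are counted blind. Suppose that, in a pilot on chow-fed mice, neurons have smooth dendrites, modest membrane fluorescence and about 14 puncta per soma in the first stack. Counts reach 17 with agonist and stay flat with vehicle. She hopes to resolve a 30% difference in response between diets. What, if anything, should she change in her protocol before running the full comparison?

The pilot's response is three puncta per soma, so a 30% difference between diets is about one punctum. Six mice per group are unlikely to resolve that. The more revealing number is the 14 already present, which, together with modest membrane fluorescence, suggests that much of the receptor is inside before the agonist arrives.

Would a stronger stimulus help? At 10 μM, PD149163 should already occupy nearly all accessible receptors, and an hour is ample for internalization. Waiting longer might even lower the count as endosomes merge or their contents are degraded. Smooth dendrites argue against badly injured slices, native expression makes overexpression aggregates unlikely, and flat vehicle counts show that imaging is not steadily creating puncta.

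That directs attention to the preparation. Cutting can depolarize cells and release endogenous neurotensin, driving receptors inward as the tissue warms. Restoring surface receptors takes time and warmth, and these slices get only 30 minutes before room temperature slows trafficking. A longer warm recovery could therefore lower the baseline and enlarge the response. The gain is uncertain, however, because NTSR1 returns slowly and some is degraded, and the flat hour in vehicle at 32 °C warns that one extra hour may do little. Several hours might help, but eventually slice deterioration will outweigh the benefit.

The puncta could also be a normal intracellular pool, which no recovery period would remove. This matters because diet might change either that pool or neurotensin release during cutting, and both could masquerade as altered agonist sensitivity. Could she keep the receptors from leaving the surface in the first place? A reversible antagonist would shield them from released neurotensin without the wait and deterioration of a long recovery. It should also leave a normal intracellular pool in place, which helps separate the two explanations. Some might linger after washout, but she is applying 10 μM agonist for an hour, which should compete well with a dwindling residue. Carryover would matter much more if she were measuring potency or the first minutes of the response.

She should therefore recover and hold slices in the NTSR1 antagonist SR48692, then transfer them to ACSF without it for a fixed washout before taking the baseline stack and adding PD149163 or vehicle. Since internalization during preparation is likely but unproven, she should first compare pretreated and untreated slices from a few chow-fed mice. If pretreatment gives clearer membranes and a larger rise in puncta, she should use it identically for both diets, setting the group size from the new response and its variation between mice.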